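A chemist whose repeated simulations of a ring-shaped peptide all reach one shape naturally assumes that the calculation has converged. Yet every repeat can be stuck behind the same energy barrier, which a hotter simulation would cross.

Someone measuring molars can be equally sure that the third is larger than a developmental model predicts. Use crown area instead of length, and the same teeth can fall short. In both cases, repetition leaves the influential choice untested.

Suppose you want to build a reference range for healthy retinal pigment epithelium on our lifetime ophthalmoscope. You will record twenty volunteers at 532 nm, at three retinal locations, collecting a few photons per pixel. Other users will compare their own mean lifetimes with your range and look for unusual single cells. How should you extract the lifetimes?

Your numbers will travel beyond the analysis that made them. A range built with one method contains none of the variation between methods, however many people contribute. Your volunteers correspond to the repeated simulations, and the grouping of photons to the choice of length or area.

In dim retinal recordings, summing each cell's photons before fitting can give longer mean lifetimes than fitting small pixel neighbourhoods, or kernels, possibly because it reveals the sparse slow tail. A healthy eye fitted by cell could then look abnormal against a kernel range.

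Labs report mixed results, and the offset can vary with counts and fitting method, so run both on your recordings and publish the paired differences. For cell fits, sum raw histograms without the one-pixel border, require 300 photons, and fit two exponentials by maximum likelihood. Label each range with its method. Identify unusual cells by phasor coordinates, calculated directly from the decay, since individual fit components repeat poorly even after pooling.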